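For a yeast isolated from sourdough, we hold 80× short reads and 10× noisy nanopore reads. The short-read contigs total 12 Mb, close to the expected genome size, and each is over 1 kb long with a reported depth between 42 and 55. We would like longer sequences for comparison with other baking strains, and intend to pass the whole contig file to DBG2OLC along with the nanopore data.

A contig's depth scales with the number of genomic copies collapsed into it. If unique sequence has depth D, a two-copy repeat sits near 2D, and errors usually fall far below D. Since DBG2OLC connects long reads through shared contigs, such outliers can mislead it, while fragments under about 300 bp anchor poorly. That justifies discarding them when they occur.

Here every contig exceeds 1 kb, and the highest depth is only about 1.3 times the lowest. All occupy one single-copy band, leaving nothing to remove. Supply the whole file as intended.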